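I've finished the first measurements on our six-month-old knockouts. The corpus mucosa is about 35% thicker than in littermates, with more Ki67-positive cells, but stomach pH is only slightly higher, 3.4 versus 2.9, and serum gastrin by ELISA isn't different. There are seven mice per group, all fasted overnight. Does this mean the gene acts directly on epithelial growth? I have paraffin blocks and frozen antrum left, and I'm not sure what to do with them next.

Not yet. A direct effect is possible, but I'd first suspect a mild acid defect with extra gastrin drive that your measurement missed. Overnight fasting suppresses gastrin and can hide a difference present in fed mice, and seven per group will only detect a large change. Fasting pH is also a crude measure of secretory capacity.

Check your ELISA too, since a human gastrin kit may miss a rise in mice despite good standards. Unless yours is known to detect one, run serum from mice with established high gastrin, such as after sustained, verified acid suppression, beside matched controls. If they don't separate clearly, disregard your result and switch to a mouse-validated assay, such as a radioimmunoassay.

For the tissue, start with the frozen antrum. Run qPCR for Gast and Sst, and count G and D cells if your blocks include antrum. More gastrin relative to somatostatin would support a hormonal explanation, although fasting affects these transcripts too.

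Next, find out which cells make the corpus thicker. Cut well-oriented sections from matched sites for H&E and Alcian blue/PAS, and stain for H/K-ATPase and chromogranin A or HDC. Count cells per gland in about 20 full-length glands per mouse, blinded, treating each mouse as one observation. The ECL cells are especially useful because they reflect gastrin exposure over weeks, so their numbers won't be erased by a fast.

More ECL cells with plentiful parietal cells would point to gastrin. Parietal and chief cell loss would suggest injury with reactive proliferation, often with raised gastrin too, in which case stain for metaplasia with GSII, intrinsic factor and CD44v9, add CD45, and check the colony's Helicobacter status. Mainly pit cell expansion could reflect gastrin or EGFR signalling, making TGF-alpha, amphiregulin and phospho-ERK worth examining. In situ hybridisation on wild-type sections will also show whether your gene is expressed in progenitors, parietal cells or stroma.

In the next mice, measure fed gastrin at a fixed time with a validated assay, and include animals around six to eight weeks old to see which change comes first. If gastrin looks involved, test whether a CCK2 receptor antagonist such as netazepide reduces proliferation. If it doesn't, grow corpus organoids from both genotypes. Faster growth that persists over passages, ideally reproduced by deleting the gene in culture, would be good evidence for an intrinsic epithelial effect.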